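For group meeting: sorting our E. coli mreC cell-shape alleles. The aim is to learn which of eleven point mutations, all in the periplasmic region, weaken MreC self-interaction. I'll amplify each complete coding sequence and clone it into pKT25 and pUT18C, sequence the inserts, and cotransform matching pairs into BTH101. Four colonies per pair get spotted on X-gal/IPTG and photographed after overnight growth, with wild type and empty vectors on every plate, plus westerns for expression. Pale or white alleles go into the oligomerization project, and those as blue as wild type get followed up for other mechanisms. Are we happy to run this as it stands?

Topology comes first, because the cyclase fragments must meet in the cytoplasm. Both vectors put them on the N terminus of MreC, which is cytoplasmic, so the complete protein should sit correctly with its mutated region in the periplasm. Sequencing and westerns cover the main trivial reasons for a white spot, bearing in mind that cAMP feeds back on fusion expression.

What does blue mean, though? It reports proximity, which implies direct binding most safely when the host has nothing to hold the two proteins together. Here you are putting E. coli MreC into E. coli, alongside native MreC, MreD, PBP2 and RodZ. Two fusions with a damaged self-interaction surface could still join the same complex through those partners, or through wild type MreC in a larger oligomer. They also keep their membrane anchors, which concentrate them in one plane.

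The fusions probably outnumber the native partners, which limits bridging, and having the mutation in both copies helps. But overnight X-gal colour accumulates and saturates, so modest residual complementation could look like wild type. Empty vectors would not expose that. I think this is a real risk, although I cannot say how many alleles it would affect, and it matters because you would send true oligomerization mutants off to be studied for other mechanisms.

I would run the plates but change the sorting rule. Pale alleles with reasonable expression can go forward as candidates, while blue ones stay unresolved. Before reassigning those, compare their purified periplasmic domains with wild type for self-association, for example by size exclusion with light scattering at several concentrations, where no host partner can supply the contact.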